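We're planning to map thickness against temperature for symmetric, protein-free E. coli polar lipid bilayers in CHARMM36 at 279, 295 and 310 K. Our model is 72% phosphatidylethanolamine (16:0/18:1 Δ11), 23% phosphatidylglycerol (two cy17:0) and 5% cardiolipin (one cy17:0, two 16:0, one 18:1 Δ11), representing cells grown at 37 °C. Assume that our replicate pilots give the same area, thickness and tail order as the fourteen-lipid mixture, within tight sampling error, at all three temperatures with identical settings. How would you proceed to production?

Go ahead with the three lipids you have.

A model built from only the dominant native chains can come out modestly too ordered, particularly in the cold. It then has a smaller area per lipid, a greater thickness and higher tail order than the full mixture. The outcome varies among laboratories, which is why the choice rests on a replicate comparison in your own setup at your coldest working temperature. Your pilots are that comparison, and they agree at 279 K as well as at both warmer temperatures.

1. Keep the proportions. An average lipid in your model has 0.72 × 2 + 0.23 × 2 + 0.05 × 4 = 2.10 chains, of which 0.72 + 0.05 × 2 = 0.82 are saturated. That is 39%, close to the extract's roughly 37%. The phosphatidylglycerol with two cyclopropanated chains keeps you well below the 50% that palmitoyl at every sn-1 position would impose.

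2. Keep 18:1 Δ11. Non-native 18:1 Δ9 packs more loosely, which makes it the thing to try when a reduced CHARMM36 bilayer proves too ordered. You have no excess order for it to remove.

3. Carry the pilot settings into production, including the force field version, cutoffs, ions and pressure coupling. You can continue directly from the equilibrated pilot coordinates, keeping the replicates independent.

4. Measure thickness with the definition you used in the pilots, such as the distance between the two leaflets' mean phosphorus positions. Average over the equilibrated part of each run, and take the uncertainty from the spread among replicates.

5. Plot those averages against temperature. In your methods, give the composition and the pilot agreement, so that readers can see why three lipids were enough.

Start the production runs at 279, 295 and 310 K with the native chains unchanged.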